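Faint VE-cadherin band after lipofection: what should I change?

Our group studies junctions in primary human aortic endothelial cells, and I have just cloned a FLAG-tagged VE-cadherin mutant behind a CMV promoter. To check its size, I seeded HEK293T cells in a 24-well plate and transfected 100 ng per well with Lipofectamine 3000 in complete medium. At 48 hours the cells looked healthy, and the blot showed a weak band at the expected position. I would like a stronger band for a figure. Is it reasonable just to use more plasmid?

Best answer: Yes, go ahead with an ordinary DNA titration.

Weak expression would need different handling in your primary endothelial cells. There, cytosolic plasmid is thought to activate cGAS–STING and the kinases TBK1 and IKKε, setting off an interferon response that holds the transgene down. Extra DNA is then a poor remedy. You would stay near 2.5 µg per million cells, keep 5 µM MRT67307 present from lipofection until 24 hours, and assay after a day without it.

However, this blot came from HEK293T cells. They have essentially no working cGAS–STING pathway, so that brake is absent and there is no reason to add the inhibitor. Expressing an endothelial protein does not change how the host cell senses DNA.

Your dose is simply low for this line. Try 250 and 500 ng per well at 70–90% confluence, with 2 µL P3000 per µg DNA and the manufacturer's recommended amount of lipid. Include a GFP well to check delivery, and harvest at 48 hours. If GFP is bright but your band stays weak, check the plasmid preparation, extraction and antibody.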